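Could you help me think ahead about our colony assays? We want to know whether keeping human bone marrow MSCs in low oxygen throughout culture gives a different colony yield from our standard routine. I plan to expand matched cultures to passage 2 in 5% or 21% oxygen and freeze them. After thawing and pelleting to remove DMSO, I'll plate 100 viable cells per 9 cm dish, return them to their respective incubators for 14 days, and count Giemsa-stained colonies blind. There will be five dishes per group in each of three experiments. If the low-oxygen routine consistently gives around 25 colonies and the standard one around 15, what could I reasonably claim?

I first checked whether the dishes could distort the count. A 9 cm dish has roughly 60 cm² of surface, so 25 colonies about 4 mm across would cover only around 5% of it. An occasional merger would slightly understate the better group's yield. Even at a few thousand cells per colony, the final population is only around 100,000 cells, which roughly 10 mL of medium with routine feeding can support.

Next is whether the cells experience the oxygen you set. Medium about 2 mm deep equilibrates over tens of minutes to a few hours, which is short against 14 days, and such sparse cultures consume oxygen far more slowly than diffusion supplies it. Thawing and feeding in room air will briefly interrupt the low-oxygen condition, but are unlikely to create a 1.7-fold advantage. Residual DMSO is also negligible: leaving roughly 50 μL of 10% DMSO with the pellet would give only 0.05% in 10 mL, before the large dilution needed to plate 100 cells.

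Finally, the groups might differ in recovery from freezing, attachment or growth rate. A colony of 50 cells needs about six doublings, so slow clones could miss your threshold, and dye-excluding cells can still die after plating. These effects could account for a good part of the difference, but they are legitimate ways for one complete routine to yield more colonies than another. They limit the explanation without undermining your comparison.

You could reasonably claim that expansion and assay at 5% oxygen gives a higher post-thaw colony-forming efficiency than your standard routine, about 25% against 15%, or roughly 1.7-fold, for the donor material tested. That answers your question. It would not establish that low oxygen preserves more stem cells, or whether the benefit arises during expansion or colony growth. Swapping oxygen conditions at plating would address the timing, should you want to know.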